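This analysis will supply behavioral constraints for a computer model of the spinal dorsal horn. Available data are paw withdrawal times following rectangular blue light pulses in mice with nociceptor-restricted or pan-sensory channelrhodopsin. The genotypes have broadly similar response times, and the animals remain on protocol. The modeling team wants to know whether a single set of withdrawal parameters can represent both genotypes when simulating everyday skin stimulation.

We will obtain responses to gradually increasing light before allowing the genotypes to share parameters. Agreement under pulses may reflect synchronized afferent firing and need not extend to slower inputs.

Each animal will receive a minimum of seven linear, 15 s ramps from a stationary source, terminated at withdrawal and counterbalanced with pulse trials. A common peak intensity will be piloted to place the quicker genotype's responses near 1–2 s. Trials will be at least two minutes apart, with video verification of targeting and opsin-negative heating controls.

The primary ramp endpoints will be each mouse's median latency and within-mouse coefficient of variation, CV = SD/mean. Unanswered trials will be tallied and right-censored, and affected CVs will be flagged. Cumulative distributions will be shown separately for each waveform.

Parameters will be shared only if animal-level comparisons support agreement in both timing and variability under both stimuli. Divergence is not assured, as prior evidence is sparse. If it appears, we will treat inhibition by touch fibers as a hypothesis, since opsin desensitization could also contribute.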